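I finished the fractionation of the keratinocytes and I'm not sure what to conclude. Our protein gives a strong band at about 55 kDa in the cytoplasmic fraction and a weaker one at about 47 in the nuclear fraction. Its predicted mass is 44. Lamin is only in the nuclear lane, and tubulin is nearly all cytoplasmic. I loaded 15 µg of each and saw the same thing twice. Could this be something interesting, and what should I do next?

It could be, but my first suspicion is that one band is a different protein. Your markers suggest a good fractionation, and 47 kDa is close enough to 44 to be the unmodified protein, so the 55 kDa band has more explaining to do. Its strength is no guide, since an abundant off-target can outshine a scarce target. Getting the same result twice doesn't establish the identity of either.

I would work in this order:

1. Knock the protein down with two independent siRNAs for 48 to 72 hours, confirm by qPCR, and fractionate alongside a non-targeting control. Any band that belongs to your protein should weaken. A knockout is cleaner, and a second antibody to another region is the fallback. Check that the immunogens don't overlap, or the two antibodies may share an off-target even if the suppliers differ.

2. Meanwhile, check two likely impostors. Tubulin runs at 50 to 55 kDa, so use a fresh membrane if you probed for it first. Keratins run at roughly 45 to 65 kDa and pellet with nuclei, so see whether the nuclear band matches a heavy Ponceau band. Include a secondary-only blot.

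3. Run cells lysed directly in hot SDS buffer beside the fractions, with the salt concentrations matched. If the 47 kDa band appears only after fractionation, suspect proteolysis, and repeat quickly on ice with fresh protease and phosphatase inhibitors.

4. If both bands are specific, test for a modification. Use PNGase F if the protein has a signal peptide or transmembrane segment, since the cytoplasmic fraction often includes membranes. Otherwise, start with lambda phosphatase. A single ubiquitin or SUMO could also give a shift of roughly this size, which you can test by denaturing immunoprecipitation.

5. Check for annotated isoforms and express tagged and untagged cDNA beside an empty-vector control. Judge position from the untagged product, because a tag can slow migration more than its mass predicts and line up with the wrong band. Two bands from one cDNA would favour modification or cleavage over splicing. Immunoprecipitation followed by mass spectrometry can help if it remains unclear.

Loading 15 µg of each usually overrepresents the nucleus, so load equal cell equivalents before estimating the nuclear share. If both bands fall with knockdown and appear in the direct lysate, you have two differently localised forms that are well worth pursuing.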